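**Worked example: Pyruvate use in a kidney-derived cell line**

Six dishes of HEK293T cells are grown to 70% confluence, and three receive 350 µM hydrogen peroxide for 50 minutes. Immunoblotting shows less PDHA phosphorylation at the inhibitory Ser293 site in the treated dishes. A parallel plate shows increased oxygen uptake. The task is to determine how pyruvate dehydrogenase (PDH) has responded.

Dephosphorylated PDH can still be inhibited through reversible oxidation of three cysteines on its E2 subunit, DLAT. After peroxide, this effect is likely to dominate, lowering activity even while glutamine metabolism raises oxygen uptake. Both observations can therefore mimic activation.

Determine the response by assaying mitochondria isolated with phosphatase inhibitors, avoiding reductants that could reverse the oxidation. Normalize each rate to protein and divide treated by control; a value below one indicates inhibition. Because reports vary among laboratories, confirm this ratio in independent cultures at the chosen dose.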